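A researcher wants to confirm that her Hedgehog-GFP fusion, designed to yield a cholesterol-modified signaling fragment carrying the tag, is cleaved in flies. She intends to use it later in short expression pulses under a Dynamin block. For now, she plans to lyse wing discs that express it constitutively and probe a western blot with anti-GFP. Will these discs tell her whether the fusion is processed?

Start from how each kind of signal arises. A confocal plane records the fluorescent molecules at one depth, so its brightness depends on where they sit. With Dynamin blocked, constitutively expressed, cholesterol-modified Hedgehog-GFP occupies basal membranes as well as puncta in receiving cells. Protein switched on as the block begins is mostly in puncta, without visible basal accumulation. It follows that a plane chosen from the first pattern can miss much of the second, and that locating new protein calls for induction with the block and complete stacks.

A band arises differently. Lysis pools protein from every depth, and the gel sorts it by size. Cleavage makes the tagged fragment smaller than its precursor, wherever either was in the disc. Position therefore drops out of the measurement, and her present question concerns only cleavage.

She should calculate the expected masses of the precursor and tagged product, then run the lysate beside size markers and a control lacking GFP, looking for a specific band at the product's size. She can go ahead with the constitutive discs.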